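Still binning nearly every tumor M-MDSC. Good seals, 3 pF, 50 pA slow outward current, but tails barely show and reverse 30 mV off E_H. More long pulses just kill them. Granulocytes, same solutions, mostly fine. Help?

Your best bet is a real proton current whose reversal is dragged toward zero by leak. Even a 2 GΩ seal passes 40 pA at +80 mV. Granulocytes have more signal, so check reversal there and stop requiring it in M-MDSCs.

Swap long pulses for ramps, which reach high voltages only briefly. Use well-buffered pH 6.2 inside and 7.4 outside, and aim for 10 GΩ seals. Hold at −80 mV and ramp from −60 to +150 mV over 2 s every 10 to 15 s. Subtract each sweep's linear leak, fitted from −60 to −30 mV, and read pA/pF near +145 mV.

Accept stable cells whose current shrinks reversibly in acid bath. Finish with 200 µM ClGBI, or 100 µM zinc in EGTA-free bath. On ramps, slowed gating can resemble block.

If reversal worsens with longer pulses, suspect proton depletion and improve buffering and access. If cells keep dying, try perforated patch with an ammonium gradient.

Revisit the binned recordings too, since many may be usable.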